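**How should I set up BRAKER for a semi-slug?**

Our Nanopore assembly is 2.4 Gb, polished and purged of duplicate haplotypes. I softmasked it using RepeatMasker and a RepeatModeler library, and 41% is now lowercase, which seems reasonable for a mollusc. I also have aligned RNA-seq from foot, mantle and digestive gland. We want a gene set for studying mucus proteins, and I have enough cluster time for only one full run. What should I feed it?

**Best answer:** Give it all three tissues, but finish the mask before spending that run. Your library mainly describes interspersed elements, and RepeatMasker's internal tandem search favors short motifs. Long satellites may still be uppercase, potentially hundreds of megabases of them, however reasonable 41% looks.

Make a scratch genome with the interspersed hits replaced by Ns. For each scaffold, run standalone Tandem Repeats Finder:

`trf scaffold.fa 2 7 7 80 10 50 500 -d -h -l 10`

Try 2000 in place of 500 on one chromosome-sized piece, and switch if it finds substantially more. Put these hits and all RepeatMasker hits into zero-based BED, then sort and merge them. Apply the result to your original sequence:

`bedtools maskfasta -soft -fi original.fa -bed union.bed -fo braker_input.fa`

Use your RNA-seq to verify that the new intervals mostly avoid coding exons, especially since mucin genes contain real tandem repeats. Then launch BRAKER on that file, and quote the union's share of the assembly as your repeat content.

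The benefit to prediction accuracy is unmeasured, but you will see how much extra sequence is masked before committing the run.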